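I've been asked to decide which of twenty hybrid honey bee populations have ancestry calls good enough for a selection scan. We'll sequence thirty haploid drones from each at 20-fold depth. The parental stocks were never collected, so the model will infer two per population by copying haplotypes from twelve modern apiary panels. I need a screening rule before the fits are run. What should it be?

Most people would ask about phasing errors first, but haploid drones need no phasing.

The weak point is that I'll be telling two absent things apart by way of surrogates. If every surrogate is as near to one as to the other, the size of the underlying difference buys me little. My surrogates are apiary bees, perhaps well mixed themselves. Screening on Fst between parental stocks could thus admit blurry fits, in which the scan might miss a real excess of one ancestry.

For human populations, source Fst can be nearly useless for predicting expected accuracy, probably owing to the donors, whereas Rst helps a little. I can't assume that holds in bees, so I'll plot expected accuracy against each.

To get Rst, I'll take each panel's Fst to the two stocks, square the gap, divide by their average, and then average over the same twelve panels for every fit. Populations high in both Rst and expected accuracy go forward provisionally. Those at the bottom for Rst wait, however confident they look, until I've simulated comparable hybrids with their true parents withheld from the donors.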